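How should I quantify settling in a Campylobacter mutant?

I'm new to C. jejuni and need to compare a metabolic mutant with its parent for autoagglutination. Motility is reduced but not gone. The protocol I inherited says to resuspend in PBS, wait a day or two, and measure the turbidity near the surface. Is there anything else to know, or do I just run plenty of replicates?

Best answer: Put a set of tubes in Mueller-Hinton broth plus 0.002% Tween-20, and read them at 24 hours. PBS is generally fine for spotting cells that have no flagella, but a partly affected mutant can look just like its parent there, or in broth alone. Extra replicates won't help if the strains behave alike in that liquid. The detergent may loosen adhesion enough to expose a difference in rate, though that idea is untested.

You want 5 mL at OD600 1.0 per glass tube, in triplicate, which takes 10 µL of 1% Tween-20 each. Read the top milliliter straight away, park the rack at room temperature, and read the top milliliter again the next day. Divide the drop by the first reading and multiply by 100. Waiting two days can erase the difference.

Include an aflagellate strain, but remember that its staying cloudy doesn't prove you could see a milder defect. The recipe hasn't been widely tested, so try PBS and unsupplemented broth in parallel, lock in your conditions for a fresh repeat, and report everything you tried.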